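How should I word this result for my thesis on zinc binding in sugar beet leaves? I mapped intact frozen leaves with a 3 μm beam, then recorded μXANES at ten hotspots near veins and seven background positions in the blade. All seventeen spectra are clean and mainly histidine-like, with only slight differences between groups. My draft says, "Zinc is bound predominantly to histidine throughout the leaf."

For now, write, "Zinc was mainly histidine-like at the measured positions; whole-leaf speciation is undetermined."

Getting seven clean background spectra is a reason to check how much zinc those positions contain. Find them on your map's intensity histogram, allowing for thicker veins, and report each as high, moderate or low loading. If they are moderate, you have compared two kinds of enriched tissue. The faint remainder could hold most of the zinc in another form.

The comparison that can justify your original sentence is hotspots against bulk XANES. Measure matched leaves, either kept frozen during grinding or left intact under a broad beam. Fit everything with the same references and calibration, and see whether any mixture of your point spectra reproduces the bulk. If it does, you can call leaf zinc predominantly histidine-like. Otherwise, you may have missed a pool or altered the sample.

The evidence for this problem is narrow and mostly qualitative, so it cannot predict which ligand dominates in beet. Your own bulk spectrum is the check.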